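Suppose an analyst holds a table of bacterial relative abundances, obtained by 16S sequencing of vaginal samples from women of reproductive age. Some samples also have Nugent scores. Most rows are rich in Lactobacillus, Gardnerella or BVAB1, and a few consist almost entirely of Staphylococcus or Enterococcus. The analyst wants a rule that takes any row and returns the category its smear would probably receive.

The rows dominated by cocci stand out, because cocci appear nowhere in the score. Write the total as N = L + G + M, where L rises from 0 to 4 as Lactobacillus-like rods disappear, G scores small rods and M scores curved rods.

Equating few reads with no cells gives L = 4, and hence about 4–6. But a read fraction approximates lactobacilli divided by all bacteria, whereas L depends on their number per field. Two rods among 200 cocci make up about 1%, yet give L = 2. With G = M = 0, the total is 2. Readers might also count other Gram-positive cells as lactobacilli. Neither explanation has been tested.

Since proportions cannot determine N, the rule must come from paired observations. Match taxon names to fixed reference centroids, such as VALENCIA's, and assign each profile p to the centroid q maximizing θ = Σpq / (Σp² + Σq² − Σpq). Then predict each subtype's commonest smear category.

For Enterococcus and Staphylococcus subtypes, that is 0–3. Individual slides can score higher, so verify this against blinded local smears.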